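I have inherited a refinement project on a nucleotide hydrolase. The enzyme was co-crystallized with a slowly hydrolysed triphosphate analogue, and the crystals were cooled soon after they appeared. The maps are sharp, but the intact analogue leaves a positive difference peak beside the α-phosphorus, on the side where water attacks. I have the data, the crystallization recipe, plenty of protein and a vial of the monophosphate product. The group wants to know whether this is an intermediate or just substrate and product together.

To test a mixture I need to know how product sits when it has been made in these crystals. Soaking from the vial may not tell me. In-line attack inverts the phosphorus and puts the new oxygen on the attack axis, and that pose can persist even without ordered metal or leaving group. Added product can settle into a relaxed pose with that site empty. If I used it, the peak would survive and I might wrongly call it a pentacovalent intermediate.

So my main job is to repeat the co-crystallization exactly and let the reaction finish. I must not top up the analogue, which could keep substrate in the site. Drop assays or phosphorus-31 NMR will give me a first-order rate constant k, and 95% conversion takes about 3/k. The lattice may change the rate, so I will harvest at several ages.

I need independent proof of completion, or my argument is circular. Omit maps should lose the β- and γ-phosphates and keep a clear monophosphate, as should phosphorus anomalous maps if the signal is measurable. I will start from a ligand-free model, build the phosphate from omit density alone, and confirm it in several crystals.

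Then I will soak product into apo crystals, superpose both references on the mixed structure, and see which puts an oxygen in the peak, opposite the scissile bond. The retained pose is known from only one enzyme, and my product might relax or leave. If the references agree, either will do.

Finally, I will refine substrate at q and aged-crystal product at 1 − q, both tetrahedral, taking q from the leaving group provided it departs after cleavage. Fit alone cannot decide, since two opposed tetrahedra can average to something flat. A mixture should also show a leaving group weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and a fading attacking water.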